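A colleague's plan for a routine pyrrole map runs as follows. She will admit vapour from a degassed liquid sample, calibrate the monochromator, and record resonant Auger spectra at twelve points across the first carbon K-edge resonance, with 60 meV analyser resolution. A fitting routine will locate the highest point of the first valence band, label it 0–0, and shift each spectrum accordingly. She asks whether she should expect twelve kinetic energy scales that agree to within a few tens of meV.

Add a valence scan several eV below the resonance, and overlay it with the twelve resonant scans before the routine shifts anything. Without that comparison, you should not expect the agreement you want.

The plan assumes that the 0–0 line will dominate as it does in direct photoionisation. For pyrrole at this edge and resolution, the first band changes shape across the resonance and its origin becomes unidentifiable. Motion of the nuclei in the core-excited state is the probable cause. Your routine will still find a highest point, and whenever that is a vibrationally excited peak, the entire spectrum will be placed too high in kinetic energy. The error can differ from scan to scan, even though the aligned maxima look perfectly consistent.

I would revise the plan as follows.

1. Run all thirteen scans with one set of slits and one pass energy, in a window covering both of the first two bands.
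2. Convert to binding energy with your monochromator calibration and compare the traces as they fall. An origin that vanishes only on resonance reflects a real change of shape. If the added scan lacks it too, examine the resolution and counting statistics.
3. Accept 0–0 in any scan where it is resolved and its assignment is secure, even if it is small.
4. For the rest, try the second band's main peak at 9.2 eV. That envelope is much less affected, but confirm that you can locate the peak in all the scans and that it moves by less than your tolerance.
5. Give it the binding energy of the same feature in the direct spectrum, BE_ref, measure KE_ref, and add (hν − BE_ref) − KE_ref to the axis. Report its movement and the precision of BE_ref in the uncertainty. The rounded figure of 9.2 eV is too coarse for absolute energies at your target accuracy.

Go ahead with these changes, and switch to a calibrant gas if neither band is steady enough.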